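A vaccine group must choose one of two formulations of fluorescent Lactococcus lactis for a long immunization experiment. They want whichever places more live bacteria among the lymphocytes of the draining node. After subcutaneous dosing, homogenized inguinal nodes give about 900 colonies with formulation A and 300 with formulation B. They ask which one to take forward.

The usual approach picks the higher count, but that credits bacteria that never entered. Dissection collects lymphoid tissue, capsule and attached vessels together, so the count is C = I + P, where I is interior and P is peripheral. P alone can reach many hundreds. Formulation B could therefore have the larger I.

One sum cannot determine two unknowns, so a second measurement must preserve position. Section untrimmed nodes from separate mice at several depths, stain B220, CD3 and nuclei, and image each section completely. Count intact bacteria in surrounding tissue (s), capsule or subcapsular sinus (c), B-cell zones (b) and T-cell zones (t). Each animal's interior fraction is

q = (b + t)/(s + c + b + t).

Imaging a fraction f yields roughly C × f sightings, so B needs about three times as much tissue for equal counts.

If visible bacteria are equally likely to form colonies in every compartment, I ≈ qC for each group. Fluorescence cannot verify that assumption, so treat the product as a rough guide for that day. Advance the formulation with positive cultures and consistently more interior bacteria.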